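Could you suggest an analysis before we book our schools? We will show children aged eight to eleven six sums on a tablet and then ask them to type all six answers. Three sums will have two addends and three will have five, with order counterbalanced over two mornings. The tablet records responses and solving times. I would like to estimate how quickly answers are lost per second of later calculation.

Change the lists first. Choose each sum's length by an independent coin toss, so the number of long sums varies. Expect five-addend answers to be recalled worse regardless of their wait. Your three-and-three scheme gives those weaker answers shorter delays, which can conceal or reverse forgetting despite counterbalancing.

Then regress recall logistically on own sum length and subsequent solving seconds, including child, morning and categorical position. Report both effects, since the size of the own-length cost needs establishing in your task. The seconds coefficient gives your rate in log odds, covering time and interference together.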